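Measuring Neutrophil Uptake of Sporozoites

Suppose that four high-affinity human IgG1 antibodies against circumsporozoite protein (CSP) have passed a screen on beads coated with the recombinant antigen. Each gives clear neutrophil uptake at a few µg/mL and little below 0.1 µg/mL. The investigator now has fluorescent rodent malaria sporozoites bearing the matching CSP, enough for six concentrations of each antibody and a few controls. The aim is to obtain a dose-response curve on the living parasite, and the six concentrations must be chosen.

The bottom of the bead curve should become the top of the sporozoite series. A suitable choice is 125, 25, 5, 1, 0.2 and 0.04 ng/mL, which covers about three and a half logs and is centered on low ng/mL doses.

Most of these concentrations would look inactive on beads. Live sporozoites, however, can be efficiently engulfed with roughly a hundredth of the antibody needed for a clear bead signal, or less. Closely packed native CSP may be better at gathering IgG and clustering Fc receptors, and differences in washing and centrifugation may contribute. Neither explanation is established. Copying the bead range therefore risks spending every well above the rising part of the curve. It also brings in direct killing, which can begin at several hundred ng/mL.

To run the assay, mix about 10,000 sporozoites per well with antibody and hold them at 37°C for 25 minutes. Add the same number of neutrophils, spin the two together, and incubate for 25 minutes more before measuring uptake. Do not alternate between midgut and salivary gland parasites, because the former tend to be taken up more easily.

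Volume and parasite number must also stay constant, since binding can deplete so dilute a solution. The supply is approximately:

IgG molecules per parasite = 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count.

A no-antibody well defines background, and an Fc-silent variant such as N297G should match it. Spare parasites can be stained with anti-human IgG to verify opsonization, or exposed to the top dose without neutrophils to verify survival.

This series is an extrapolation from limited evidence and may not suit weak antibodies or sera. Let the first run correct it. Uniformly high uptake calls for further dilution, whereas a curve still rising at 125 ng/mL calls for higher doses with viability checks. Once the midpoint is bracketed, narrow the spacing around it.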